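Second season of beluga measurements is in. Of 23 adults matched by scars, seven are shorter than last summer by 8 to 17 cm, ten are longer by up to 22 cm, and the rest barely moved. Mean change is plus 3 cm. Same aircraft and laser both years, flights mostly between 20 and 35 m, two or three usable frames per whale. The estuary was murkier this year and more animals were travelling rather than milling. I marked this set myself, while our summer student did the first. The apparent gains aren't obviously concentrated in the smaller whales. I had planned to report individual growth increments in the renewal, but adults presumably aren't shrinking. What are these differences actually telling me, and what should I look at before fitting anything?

They're mostly telling you your measurement error. Adults grow little in a year, and differences this size are plausible with two or three frames of a flexible, partly submerged whale. If their standard deviation is around 10 cm, each annual length is uncertain by about 7 cm, and your mean gain is indistinguishable from zero.

I'd check these in order:

- Regrade frames for posture and visibility, blind to the changes. Travelling whales arch, and murk hides the snout and fluke notch. If shrinkage disappears among straight, clearly visible animals, apply that filter to both years.
- Measure both seasons yourself, shuffled and blind, then repeat a subset. Observer is currently confounded with year, and this separates the student's offset from your own repeatability.
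- Plot each frame's deviation from that whale's mean against altitude, and check any calibration images. Trends suggest a height offset, while isolated jumps suggest bad laser readings or timing. Wider scatter low down suggests random height error, which over water can be several times the laser's specification: 0.3 m at 20 m is 6 cm on a 4 m whale. If so, test 40 to 50 m on a floating target before next season, though a wide lens or murky water may cancel the gain.

Then fit frame measurements with year as a fixed effect and random effects for whale and flight within whale, since neighbouring frames share errors. For the renewal, report lengths, repeatability and mean change with its interval, keeping the negative values in. Leave out individual increments: the 23 matched adults are a baseline for growth over several years.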